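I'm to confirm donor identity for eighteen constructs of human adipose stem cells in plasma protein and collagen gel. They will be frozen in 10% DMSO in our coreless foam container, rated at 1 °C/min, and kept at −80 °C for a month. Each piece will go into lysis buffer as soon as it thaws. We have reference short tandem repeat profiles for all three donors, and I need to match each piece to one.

Does the freezing need any special attention? Containers with the same rating can differ about threefold in cooling time, and cells in this gel from a faster one can look fine the next day while secreting less and later dying more often. That matters when thawed cells have to live, grow or secrete. Mine will be lysed immediately, and their repeat lengths will be the same however well they would have recovered. I'll use our container and genotype as usual.

1. I'll label each vial with a construct code and record its expected donor separately, so that I can call the alleles without knowing the answer.
2. I'll freeze and store the pieces as planned, noting their rack positions.
3. On extraction day, I'll thaw a few at a time, rinse off the medium with phosphate buffer, and move each into its own tube with clean forceps.
4. I'll add lysis buffer and proteinase K straight away, then digest at 56 °C until the gel dissolves. A tube without a construct will serve as the extraction blank.
5. I'll purify the DNA on spin columns, quantify it with a fluorescent dye, and dilute it to the input that the typing kit specifies.
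6. I'll amplify the samples along with the blank, the kit's positive control and a no-template control.
7. I'll separate the products by capillary electrophoresis with a size standard and allelic ladder, and call alleles using our normal thresholds.
8. I'll compare every profile with the three references under the lab's usual matching rule.

The report will give the construct code, its profile and the matching donor. I can book the extraction for the end of the storage month and freeze all eighteen in the container we already have.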